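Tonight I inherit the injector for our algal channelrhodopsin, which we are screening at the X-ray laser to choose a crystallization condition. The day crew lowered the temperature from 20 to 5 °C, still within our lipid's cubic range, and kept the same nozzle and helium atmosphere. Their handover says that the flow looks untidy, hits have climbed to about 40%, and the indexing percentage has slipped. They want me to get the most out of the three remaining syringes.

Most people would start by mixing in blank lipid, or warming up again, until the indexing percentage recovered. Either could cost me usable frames. Cold can make the cubic phase stiff enough to extrude fat and clump in the beam, where warm lipid keeps breaking off. Those untidy clumps put more crystals in each shot, sometimes enough to double the hits, and the resulting overlaps index less readily.

So what should I expect at H = 0.40? For randomly dispersed crystals, −(1 − H)ln(1 − H)/H says that 77% of hits are singles, or 31% of all frames. Diluting to 20% hits would lift the first figure to 89% and cut the second to 18%. Singles per frame do not peak until about 63% hits.

Little has been measured on this effect, so I will check our own stream by averaging dozens of beam-on widths, warm and cold. I will also scan failed hits for superimposed lattices and for sharp rings from ice or crystallized lipid.

If the stream is thicker and indexing is near 77%, I stay cold and enable multi-lattice indexing. If it is far lower, I investigate false hits and damage.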